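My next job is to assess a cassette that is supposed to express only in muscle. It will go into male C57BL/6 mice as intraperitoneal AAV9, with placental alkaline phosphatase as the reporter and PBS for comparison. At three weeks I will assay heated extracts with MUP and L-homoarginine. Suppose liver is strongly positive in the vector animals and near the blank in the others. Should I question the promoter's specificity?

There is a way for this assay to make a good promoter look leaky, and it involves kidney. In males of this strain, that organ gives high homogenate readings without any reporter, even with heating and inhibitor. A kidney result would therefore need to beat its vehicle control and be confirmed separately.

Here the organ is liver, which stays at baseline under this protocol unless the reporter is expressed. PBS livers near the blank would fit that exactly. The straightforward reading holds, and I would be wrong to explain the signal away as background.

I will calculate slopes at equal protein loading, correct for the buffer blank, and convert them to activity against the placental phosphatase standards. Then I will plot liver beside muscle for each treated mouse, with the PBS values shown, so that the extent of off-target expression is clear. Liver stays in the quantitative comparison. Given those readings, I will report expression in liver and flag the promoter as apparently leaky in this vector.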